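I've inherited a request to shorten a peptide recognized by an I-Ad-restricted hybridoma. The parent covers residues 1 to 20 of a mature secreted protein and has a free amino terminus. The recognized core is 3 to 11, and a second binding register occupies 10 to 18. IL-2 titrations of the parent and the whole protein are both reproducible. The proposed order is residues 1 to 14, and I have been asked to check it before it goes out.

The core begins at residue 3 of the mature protein, so residue 1 is P-2 and the natural chain ends there.

A class II peptide starting at P-2 would ordinarily make me pause. When reaching that start means cutting off native P-4 and P-3 residues, potency can drop severalfold, and glycine replacements give only some of it back. In that situation I would keep four native flanking residues, even if they overlapped another register.

Here there is no such cut. Neither the parent nor the mature protein has anything at those positions, and the proposed peptide keeps the parent's entire N-terminal flank. I have no missing residues to restore and no reason to add spacers or an upstream truncation series.

The shortening is all at the other end. It leaves three residues after our core and removes much of the second register. I'll approve 1 to 14 with the native core and the same terminal chemistry, then do the routine titration beside the parent to confirm that EC50 and maximal IL-2 are preserved.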